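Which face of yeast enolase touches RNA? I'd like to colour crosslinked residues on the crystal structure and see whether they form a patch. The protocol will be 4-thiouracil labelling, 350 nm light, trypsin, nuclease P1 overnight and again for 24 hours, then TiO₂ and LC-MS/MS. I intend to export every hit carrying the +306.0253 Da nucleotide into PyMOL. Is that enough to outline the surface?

Your patch could have holes in it. Although P1 produces monophosphates, the commonest adduct identified from this protocol carries two phosphates and adds 385.9916 Da, so your export would skip it. Don't dismiss those hits as phosphorylated enolase. The additional phosphate is mostly on the nucleotide, though how it gets there is unknown.

Run one search with +306.0253 Da alone and another with both masses, each at a 1% false discovery rate. If the second adds matches with convincing fragment coverage, keep both masses and colour your structure from that result.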